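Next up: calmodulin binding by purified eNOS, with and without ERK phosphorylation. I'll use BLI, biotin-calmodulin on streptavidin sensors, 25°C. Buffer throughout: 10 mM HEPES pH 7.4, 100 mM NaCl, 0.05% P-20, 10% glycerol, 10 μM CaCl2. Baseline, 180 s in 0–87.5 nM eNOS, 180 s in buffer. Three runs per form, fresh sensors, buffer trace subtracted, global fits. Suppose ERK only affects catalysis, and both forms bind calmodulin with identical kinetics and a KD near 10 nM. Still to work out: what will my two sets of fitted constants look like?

The two sets should match within run-to-run scatter, with similar kon, similar koff and a KD near 10 nM for both forms. BLI reports protein accumulating on the sensor, so a change confined to catalysis won't show up.

The concentration range suits that affinity, since 87.5 nM is almost nine times KD and gives about 90% occupancy at equilibrium. KD alone doesn't fix the individual rates. As a rough illustration, a kon of 2 × 10⁵ M⁻¹ s⁻¹ would mean a koff of 2 × 10⁻³ s⁻¹, so about 30% of the signal would decay in 180 s, which is enough to fit.

Could eNOS sticking to the sensor itself distort this? Subtracting the buffer trace wouldn't remove that signal, but it would have to be a sizeable fraction of the specific response to move the fits much. With eNOS below 100 nM, in 100 mM NaCl and 0.05% P-20, adsorption should be small beside the tight binding of such a large protein to calmodulin. To create a false difference, it would also have to depend on phosphorylation, and a few phosphates are unlikely to change the protein's general stickiness appreciably. Both forms see the same buffer and fresh sensors, so any small contribution will be shared.

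I expect near-superimposable traces at matched concentrations and sensor loading, and overlapping triplicate constants with no consistent shift after ERK treatment.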